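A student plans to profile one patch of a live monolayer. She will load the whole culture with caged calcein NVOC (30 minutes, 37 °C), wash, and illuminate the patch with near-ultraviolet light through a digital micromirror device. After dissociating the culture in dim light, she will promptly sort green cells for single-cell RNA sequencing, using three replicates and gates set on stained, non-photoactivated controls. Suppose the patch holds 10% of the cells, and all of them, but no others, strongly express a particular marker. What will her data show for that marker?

All the cells take up the dye, but it stays essentially dark until near-ultraviolet light removes the NVOC cage. The micromirror device confines that light to the patch. The fluorescent calcein is charged and is retained by intact cells through dissociation and a prompt sort, so it records where each cell was.

Could enough outside cells appear green to dilute the sample? They outnumber patch cells nine to one, so about 11% of them would have to pass the gate to make up half the sort, assuming full recovery of the patch. Her stained, non-photoactivated controls reveal autofluorescence and spontaneous uncaging, allowing her to gate above both. If, for illustration, 0.1% of outside cells passed, they would form about 1% of the sorted sample. Even a 1% pass rate would leave it about 92% pure. Dim light limits further uncaging, and dye released into the medium is greatly diluted and enters intact cells poorly. Scattered light or transfer through gap junctions could label some immediate neighbours, but these would form a narrow and generally dimmer rim.

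The sorted cells will therefore come overwhelmingly from the patch. Because the marker is strongly expressed, sequencing should miss it in few of them.

Her data will show high marker expression in the great majority of sorted cells across all three replicates, approaching a tenfold enrichment over the 10% of positive cells in the whole culture.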